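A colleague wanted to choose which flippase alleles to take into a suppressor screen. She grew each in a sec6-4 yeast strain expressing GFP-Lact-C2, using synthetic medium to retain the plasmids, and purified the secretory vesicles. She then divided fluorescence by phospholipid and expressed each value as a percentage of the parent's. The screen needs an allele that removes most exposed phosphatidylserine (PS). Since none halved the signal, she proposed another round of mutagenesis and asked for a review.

She may already have her allele. Vesicles lacking PS still fluoresce, and in synthetic medium they can give roughly two-thirds of the parental signal, so even complete loss could miss her cutoff. That estimate is provisional and depends on the medium. She should repeat the preparations alongside sec6-4 cho1Δ cells, which make no PS, using the same probe and medium, with 1 mM ethanolamine throughout. She can then rank alleles by (allele − cho1Δ) / (parent − cho1Δ), using fluorescence per phospholipid and estimating uncertainty from independent preparations.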